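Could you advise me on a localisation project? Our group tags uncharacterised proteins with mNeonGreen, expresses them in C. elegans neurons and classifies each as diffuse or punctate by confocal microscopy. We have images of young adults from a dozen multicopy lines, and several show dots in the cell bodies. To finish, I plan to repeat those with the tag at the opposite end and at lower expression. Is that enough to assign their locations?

No, because both repeats keep the same fluorophore. With no partner attached, mNeonGreen can gather into poorly mobile dots roughly 0.8 µm wide in worm neuronal somata. They are conspicuous from arrays and fainter from a single copy, even though the purified protein is a monomer. A diffuse protein could pass both your checks and still look punctate.

Spend the effort on two other kinds of strain. One should express only mNeonGreen, under your promoter and at your fusions' level. Image the same neurons at the same age, without saturation, and compare how large and how common the dots are. The other should carry each punctate candidate fused to mEYFP, which remains evenly spread even when abundant. Check that it has A206K, since ordinary EYFP makes some foci, and do not substitute mCherry, which clumps too. Match expression between tags, preferably at single copy.

Assign a location when the dots survive retagging, do not appear in the matching tag-only strain and coincide with a compartment marker. This behaviour has been examined only narrowly, so some of your dots may well be real.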